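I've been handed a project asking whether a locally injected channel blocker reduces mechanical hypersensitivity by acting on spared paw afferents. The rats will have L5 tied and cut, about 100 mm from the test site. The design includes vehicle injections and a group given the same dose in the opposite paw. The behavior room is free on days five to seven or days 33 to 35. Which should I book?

The obvious worry is that the drug could act systemically, but the opposite-paw group will reveal that.

I'm less comfortable with using an old injury to define which fibers are present. The word "spared" describes everything in the skin only until the damaged axons come back, and peripheral neurons start working on that soon after they are cut. My two bookings could therefore test different populations. In the later one, the blocker might bathe regenerated L5 endings too, and I would give spared fibers credit for any effect on those.

The knot is no guarantee. In rats, L5 axons can leave just above it and form a translucent bypass that is easily missed. They conduct from the sciatic nerve by two weeks and get to the paw by three to four. I don't know that they drive withdrawal, but a threshold can't rule it out.

I'll book days five to seven. At an upper growth rate of 4 mm/day, 100 mm takes about 25 days. Tracers can show connection by three weeks, but even that leaves a wide margin. I'll use one fixed site in L4 territory and limit the claim to early hypersensitivity.

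If we later want the five-week result, I'll follow the behavior with terminal recordings from centrally cut L5 root filaments, 30–50 µm thick, sampling most of the root during sciatic and skin stimulation. Unless those exclude reconnection, I'll write that the drug may act on spared afferents, regenerated ones or both.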